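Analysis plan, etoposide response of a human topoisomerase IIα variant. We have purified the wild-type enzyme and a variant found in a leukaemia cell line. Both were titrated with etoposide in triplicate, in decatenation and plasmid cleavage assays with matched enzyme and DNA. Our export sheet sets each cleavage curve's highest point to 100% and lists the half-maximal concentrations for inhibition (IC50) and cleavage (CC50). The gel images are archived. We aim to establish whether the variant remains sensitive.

Setting each maximum to 100% hides how much DNA is broken. A variant that traps few cleavage complexes can resist etoposide despite an unchanged IC50 and a lower CC50. We will therefore confirm comparable drug-free activity and requantify linear plasmid as a percentage of input DNA. For each enzyme, we will calculate A, the fitted saturation plateau minus its own drug-free baseline, and report A(variant)/A(wild type) with replicate uncertainty. "Sensitive" will require preserved height and potency. A markedly lower A or higher CC50 will support biochemical resistance. Because no cutoff is validated, modest losses will be reported as partial responses.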